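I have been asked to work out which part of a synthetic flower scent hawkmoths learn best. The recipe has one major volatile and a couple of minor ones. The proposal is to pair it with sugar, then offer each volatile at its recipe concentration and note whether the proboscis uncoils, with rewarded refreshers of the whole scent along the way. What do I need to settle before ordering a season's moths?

I could get a misleading tie. Honeybees trained on a 10:1:1 monoterpene blend favour the major component in early, dilute tests, yet respond alike to all three in later, stronger ones. Moths might too.

I'll give two groups of about 30 equal rewards, then test one at recipe strength and the other at a single weak dilution that moths can detect, randomising volatile order. If recipe strength separates the volatiles, the proposal stands. If only the weak test does, I'll open every test series this season with that dilution.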